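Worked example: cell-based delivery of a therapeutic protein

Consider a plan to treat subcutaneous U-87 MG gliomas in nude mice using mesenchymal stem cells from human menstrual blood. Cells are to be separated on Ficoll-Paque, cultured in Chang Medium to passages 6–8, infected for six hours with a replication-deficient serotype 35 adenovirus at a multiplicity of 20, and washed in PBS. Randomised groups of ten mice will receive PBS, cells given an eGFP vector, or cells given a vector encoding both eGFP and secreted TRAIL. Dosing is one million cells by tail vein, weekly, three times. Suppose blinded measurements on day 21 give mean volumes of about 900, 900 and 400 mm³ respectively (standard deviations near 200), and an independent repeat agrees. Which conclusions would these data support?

The informative comparison is between the two cell-treated groups, which share the cell source, passage range, adenoviral exposure, eGFP and dosing schedule. Their difference of 500 mm³ has a standard error of roughly 90 mm³ and recurs in an independent experiment. The question is whether anything besides TRAIL could account for it.

Infection and transgene expression might alter the cells so that they no longer behave as mesenchymal stem cells. Effects of the capsid, vector backbone and eGFP should largely cancel, since both groups receive them at the same multiplicity. An effect of TRAIL on the carrier cells would not cancel. However, mesenchymal cells are generally resistant to TRAIL-induced apoptosis, and impaired survival or migration would tend to weaken delivery. To explain the result, the cells would have to acquire a separate activity strong enough to halve tumour volume, which is much less plausible than the action of the death ligand they secrete. The matching PBS and eGFP means also give no sign that infected cells alone appreciably affect growth.

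A second consideration is where the protein is made. Many cells injected by tail vein lodge in the lungs, so TRAIL could reach the tumour through the circulation as well as from cells that migrate there. Tumour volumes cannot separate these routes, but either would constitute cell-based delivery, leaving the efficacy comparison intact.

The data therefore support the conclusion that intravenous cells carrying the secreted TRAIL vector reproducibly restrain subcutaneous U-87 MG growth in nude mice, giving tumours about 55% smaller on day 21, and that the benefit is attributable to the TRAIL transgene. Control-vector cells have no detectable effect. Tumour homing, regression and efficacy against intracranial disease are separate claims that these measurements do not establish.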